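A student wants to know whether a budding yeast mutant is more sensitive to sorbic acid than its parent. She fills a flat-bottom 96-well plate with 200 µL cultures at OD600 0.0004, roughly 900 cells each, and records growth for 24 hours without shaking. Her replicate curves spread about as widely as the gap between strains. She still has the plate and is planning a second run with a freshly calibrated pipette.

Repeat the assay with log-phase cells near OD600 0.01, measured in a standard spectrophotometer, keeping the volume at 200 µL.

Question 1. Why is better pipetting unlikely to be enough?

Answer. Drawing 900 cells introduces only about 3% sampling error, but even perfectly equal inocula would land in different patterns. Each settled founder produces a microcolony, and the instrument measures only part of that pattern. A denser inoculum forms a lawn, making the measured area representative of the whole well.

Question 2. What should she look for on the existing plate?

Answer. She should examine the bottoms of untreated wells and treated wells that grew. Distinct dots with clear gaps mean that she needs more cells. She should rule this out before blaming dispensing or evaporation.

Question 3. How can she confirm the new density?

Answer. The value 0.01 is a guide with no guarantee for her instrument. She should run at least four wells each at 0.0025, 0.005, 0.01 and 0.02, then select the smallest inoculum yielding both a smooth lawn and traces that overlap.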